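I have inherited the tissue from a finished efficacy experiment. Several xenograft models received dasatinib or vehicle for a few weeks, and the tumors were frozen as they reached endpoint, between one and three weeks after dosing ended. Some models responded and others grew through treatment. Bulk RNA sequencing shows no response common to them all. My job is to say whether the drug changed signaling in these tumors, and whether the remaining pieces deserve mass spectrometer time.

My instinct is to write them off because the drug clears within hours. But clearance tells me little about tissue treated for weeks, where reduced phosphorylation can last another one to three weeks. The RNA result cannot settle this either, since the phosphorylation change can exist without shared transcriptional changes. I will profile what we have and expect a decrease.

I need four or five tumors per arm per model, isobaric labeling, and phosphotyrosine antibody enrichment followed by metal affinity. Loading factors must come from supernatant channel medians, or I might normalize a widespread loss away. Each site gets log2(treated / mean vehicle) within its model, then a test across models with Benjamini–Hochberg adjustment.

I would be convinced by Src family kinases, their substrates, DDR1 and ephrin receptors dropping together in each model, supported by kinase enrichment and unexplained by size, protein levels or immune content. I will keep the nonresponders in, because suppression can accompany growth.

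Support for this persistence is narrow and its cause unsettled, so I will also plot the ratios against days off drug.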